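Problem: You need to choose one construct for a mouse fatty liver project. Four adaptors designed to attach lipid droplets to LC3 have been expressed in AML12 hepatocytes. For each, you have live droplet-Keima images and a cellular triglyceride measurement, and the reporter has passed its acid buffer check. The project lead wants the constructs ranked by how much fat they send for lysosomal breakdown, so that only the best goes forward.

Most people would rank by the percentage of acidic droplets and treat lost triglyceride as digested. This can select the wrong construct. Heavy lipid delivery can raise lysosomal pH, so the strongest adaptor may lose the most signal. Keima is almost entirely in its acidic form at pH 4.5 but only about half converted at 6.5, and an acid buffer check hides that difference. Missing fat may also have been expelled.

Work through these steps before choosing.

1. Include a control that cannot bind LC3, matched for expression. A perilipin-derived targeting domain can increase fat storage by itself.
2. Outline droplets on the summed channels, subtract background and compute I560/I440. Fix a common cutoff at the 99th percentile from neutralized cells, and inspect the whole distributions.
3. Reimage every construct with tagged LAMP1 and a neutral lipid dye in separate channels. Score enclosure in three dimensions, without requiring LysoTracker, which also depends on acidity.
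4. Measure detection separately for each construct, as this is the step that can reorder the delivery ranking. With s, b and p as the positive fractions of enclosed, free and all droplets, calculate lysosomal residence as (p − b)/(s − b). Where s is near b, use the enclosure count.
5. Estimate pH around enclosed droplets from clamps spanning 4.5–7.5. Poorly acidified lysosomes may also digest lipid poorly.
6. Stain unpermeabilized cells for LAMP1, and assay triglyceride in cells and serum-free medium after about six hours. Test whether any extra secretion disappears with TRPML1 or SYT7 knockout.

Rank on corrected residence, with acidity and export alongside. A construct that drives secretion has delivered more than its images show, but its fat loss cannot all be credited to breakdown. These effects are known mainly from engineered tethers in cell lines, so repeat the checks in primary hepatocytes before committing animals.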